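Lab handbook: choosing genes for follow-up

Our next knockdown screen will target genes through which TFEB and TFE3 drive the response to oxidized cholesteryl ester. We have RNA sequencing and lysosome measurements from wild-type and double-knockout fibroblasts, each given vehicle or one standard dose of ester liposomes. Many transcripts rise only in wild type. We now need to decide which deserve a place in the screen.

Equal doses can leave these knockouts with less lipid, even in full medium, making any lipid-responsive gene look factor-dependent.

1. Measure uptake first, because evidence for the deficit is mixed across labs. Across doses and times, subtract vehicle from treated cholesterol per milligram of protein in washed cells.
2. Repeat the expression measurements at concentrations giving equal gains, keeping duration fixed because timing also shapes expression.
3. Shortlist genes that still differ, since delivery could explain the others.
4. If gains never overlap, try another delivery route before ranking, because dependence remains unresolved.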